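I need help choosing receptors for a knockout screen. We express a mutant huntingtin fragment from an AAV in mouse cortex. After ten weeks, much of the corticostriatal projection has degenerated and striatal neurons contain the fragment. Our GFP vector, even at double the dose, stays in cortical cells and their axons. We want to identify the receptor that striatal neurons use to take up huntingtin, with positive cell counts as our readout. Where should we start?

Ordinarily you would trust the GFP control and start ranking receptors, but that control never tested dying axons, whatever its dose. Vector escaping from degenerating terminals could produce your whole signal, so you might end up screening for AAV entry. Evidence for this route is indirect, so test it first. Give GFP vector with and without the damaging huntingtin dose, keeping total particles, capsid, promoter and duration equal. If striatal neurons turn green only alongside degeneration, postpone the screen. If sensitive staining still finds only huntingtin, protein uptake becomes worth pursuing.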